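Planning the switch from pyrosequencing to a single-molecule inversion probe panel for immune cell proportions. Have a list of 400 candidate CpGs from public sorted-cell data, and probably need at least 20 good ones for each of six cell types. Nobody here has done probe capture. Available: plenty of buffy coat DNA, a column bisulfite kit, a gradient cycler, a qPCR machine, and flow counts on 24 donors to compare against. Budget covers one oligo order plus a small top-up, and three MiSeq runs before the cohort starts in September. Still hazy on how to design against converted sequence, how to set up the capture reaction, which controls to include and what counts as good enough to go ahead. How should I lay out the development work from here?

Start from a published bisulfite padlock protocol and backbone, and order all the designable candidates at once, since only about half may be usable before rebalancing.

Design against both converted strands separately, with gaps near 100 bases, arms of 20 to 30 bases with matched melting temperatures, and a molecular tag. Keep CpGs, common SNPs and repeats out of the arms, avoid CpG-dense targets, and phosphorylate the probes.

Hybridize 200 ng converted DNA overnight in Ampligase buffer, testing 55 to 62°C and 200 to 5,000 copies of each probe per genome. Fill for one to two hours with Hemo KlenTaq and Ampligase, trying 1, 10 and 50 µM dNTPs. Also try 16 hours at 50°C with 5, 50 and 500 nM, using Stoffel fragment if available, since with that enzyme more nucleotide can mean fewer filled circles. The best level varies between labs and enzymes, so let your pilot decide. Digest with exonucleases I and III, then amplify. Screen by qPCR and gel before sequencing, because empty circles also amplify.

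Include no-template and no-ligase reactions, 0, 50 and 100% methylated standards, and sorted-cell DNA to calibrate your markers.

Use run one to choose conditions by the fraction of reads with inserts and the number of targets covered, run two to test the rebalanced pool and top-up probes, and run three to validate the locked assay on your 24 donors in duplicate. I'd proceed with 20 markers per type at 100 unique molecules each, 99% conversion, and agreement with flow within about three percentage points, tighter for rare types. If capture still struggles after run two, switch to multiplex amplicons for your best markers.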